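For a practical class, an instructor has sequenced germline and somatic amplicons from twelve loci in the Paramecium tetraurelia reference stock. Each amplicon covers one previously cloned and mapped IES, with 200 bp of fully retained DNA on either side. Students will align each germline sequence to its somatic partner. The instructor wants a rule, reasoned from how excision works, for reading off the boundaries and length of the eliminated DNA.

The natural first move is to fit one TA-bounded deletion. Excision removes n internal bases and one of two boundary TAs, so germline length minus somatic length equals n + 2.

That model fails when two IESs sit a few bases apart, because they align as one gap and a single cut also removes their retained spacer. Here, each amplicon holds one known element between long retained flanks, so the ordinary rule applies. Slide the gap through its equivalent placements to the TA boundaries, delete it leaving one TA, confirm the exact somatic match, and report n + 2.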